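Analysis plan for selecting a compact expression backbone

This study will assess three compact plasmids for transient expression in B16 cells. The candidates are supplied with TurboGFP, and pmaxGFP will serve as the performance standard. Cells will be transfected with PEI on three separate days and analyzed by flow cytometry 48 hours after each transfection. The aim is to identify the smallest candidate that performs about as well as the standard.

Only plasmids carrying an identical reporter insert will enter the ranking. TurboGFP reads lower than the kit GFP in both brightness and percent positive in transiently transfected B16 cells, so testing the candidates as supplied would bias the study against all three. Each will first be rebuilt with the GFP insert from pmaxGFP.

Every run will include the three rebuilt candidates, original pmaxGFP and a nonfluorescent plasmid, at equal DNA and PEI doses. Analysis will be restricted to intact cells, with one threshold per run set against the nonfluorescent control.

The outcomes will be percent positive and mean intensity of positives. Each will be divided by the same day's pmaxGFP value, and the ratios will be averaged across days. Percent positive will be reported as detectable expression, since it misses dim cells and does not directly measure DNA uptake.

Any shortfall among the rebuilt plasmids will be followed up by testing the promoter and intron first. The smallest rebuilt candidate that is about level with pmaxGFP on both outcomes will be selected.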